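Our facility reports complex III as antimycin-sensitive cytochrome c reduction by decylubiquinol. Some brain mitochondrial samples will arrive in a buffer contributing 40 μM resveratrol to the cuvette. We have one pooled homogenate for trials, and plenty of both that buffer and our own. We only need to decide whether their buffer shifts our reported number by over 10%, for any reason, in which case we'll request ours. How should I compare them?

Variation between animals would normally be the worry, but a single pool removes it from this comparison.

You do have an electron donor entering an assay that is corrected by difference. Such additives can compete for substrates and inflate the correction. Resveratrol can raise the antimycin rate while the total holds, probably through a side reaction, making complex III appear inhibited.

That becomes an error only when someone attributes the drop to the enzyme. Your decision concerns the reported number itself, and a shift means requesting your own buffer whether it comes from inhibition or background.

Use your standard calculation. Assay replicate aliquots in each buffer, subtract their respective antimycin rates, and compare the resulting activities. Accept their buffer if the confidence interval for the shift lies within 10% either way.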